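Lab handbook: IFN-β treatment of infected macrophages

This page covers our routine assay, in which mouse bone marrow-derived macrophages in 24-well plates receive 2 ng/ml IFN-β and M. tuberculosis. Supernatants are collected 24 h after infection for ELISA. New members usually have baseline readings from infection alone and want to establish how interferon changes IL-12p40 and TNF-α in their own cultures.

1. Write a prediction for each dosing time. Both cytokines should fall with IFN-β given 0–2 h before infection and rise with an 8–12 h lead. Reasoning from IL-10 misleads because it increases either way.
2. Dose at 12, 8, 4, 2 and 0 h beforehand, then infect together and harvest together. Standardize washes so that they cannot explain differences.
3. Divide treated readings by matched infection-only readings. Use independent repeats to locate where the ratio crosses one, since the reversal is only lightly documented.
4. Confirm suppression at 0 h, where roughly two thirds of IL-12p40 should disappear. Without suppression, you cannot claim a reversal.
5. Assay IL-10 and IL-1β too, because neither should switch direction. Measure p70 before claiming active IL-12.
6. Compare percentage changes with and without IL-10 signaling at every time, because its removal lifts baseline output.
7. Treat type I IFN receptor knockouts as a separate question. Without added IFN-γ, they make less IL-12p40 and TNF-α, so deletion does not mirror simultaneous addition.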